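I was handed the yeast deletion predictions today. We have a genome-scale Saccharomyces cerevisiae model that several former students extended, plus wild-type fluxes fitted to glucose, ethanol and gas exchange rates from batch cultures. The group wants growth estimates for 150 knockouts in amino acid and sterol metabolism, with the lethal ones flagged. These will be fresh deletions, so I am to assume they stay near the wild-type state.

A flux has a numerical size only relative to how its reaction is written. If someone multiplied the coefficients by 50, the flux became 50 times smaller. Linear and quadratic MOMA, which sum absolute or squared flux changes, would treat that reaction as cheap to alter, and my lethal list could reflect my predecessors' notation. Coefficient times flux is unaffected, so I need to compare metabolite turnovers. That is Minimization of Metabolites Balance.

I'll first split reversible reactions into nonnegative directions, in both the matrix S and the reference w. For every intracellular metabolite, cofactors included, turnover is tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.

For each knockout, I'll close the disabled reactions and minimize Σₘ(pₘ + nₘ), with tₘ(v) − pₘ + nₘ = tₘ(w), nonnegative pₘ and nₘ, Sv = 0 and the flux bounds.

Different routes can give equal turnovers. I'll therefore freeze that optimum and minimize Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero reference flux. This ignores new routes, so it only gets to break ties. Then I can read off biomass flux.

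What could fool me? Simultaneous forward and backward flux can fake turnover, so I'll look for it and add binary direction variables if needed. I'll also minimize and maximize growth at the optimal distance to see whether my answer is unique. To test the code, I'll multiply several reactions' coefficients by 50 and divide their bounds and reference fluxes by 50. Neither growth nor distance should move.

My larger worry is w, since exchange rates rarely pin down internal fluxes. A sizable minority of predictions could depend on it. I'll repeat everything with equally well-fitting references and ask whether we have carbon-13 data.

The scale independence is proven, but evidence for accuracy is thin. I'll compare my calls with known deletion phenotypes and with growth-maximizing flux balance analysis before circulating them.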